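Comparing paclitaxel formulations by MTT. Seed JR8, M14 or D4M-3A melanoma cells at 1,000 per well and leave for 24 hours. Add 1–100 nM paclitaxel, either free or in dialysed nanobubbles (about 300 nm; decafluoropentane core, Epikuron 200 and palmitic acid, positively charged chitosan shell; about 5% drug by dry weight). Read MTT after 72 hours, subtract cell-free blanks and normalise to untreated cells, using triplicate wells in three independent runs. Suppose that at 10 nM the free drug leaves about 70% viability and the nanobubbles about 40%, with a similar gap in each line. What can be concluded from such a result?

The first thing to consider is whether the carrier could be killing cells, since cationic chitosan can damage membranes and palmitic acid can be lipotoxic. But 10 nM paclitaxel is about 8.5 ng/mL, so at 5% loading you are adding only about 0.17 µg/mL of dry formulation. Even if all of it were chitosan, that would be roughly a hundredfold or more below the usual toxic range. If it were all palmitic acid, it would be under 1 µM, whereas lipotoxicity generally takes tens to hundreds of micromolar. The lecithin is benign at this level, the fluorocarbon is largely inert, and dialysis followed by such a large dilution leaves negligible solvent or acid. The carrier is very unlikely to account for 30 percentage points.

The same arithmetic deals with interference in the readout. Particles can scatter light, bind formazan or alter its export from cells, but there is far too little material here to shift the signal appreciably, and your blanks cover the medium's background.

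Handling could also make the doses unequal, because dialysis removes some drug and free paclitaxel can stick to plastic. Basing the nanobubble dose on the content measured after dialysis takes care of the first. Diluting the free drug freshly into serum-containing medium keeps the second well short of the roughly twofold or greater loss probably needed to produce this gap.

You can reasonably conclude that the nanobubble formulation makes paclitaxel more effective at 10 nM in all three lines, and the full curves will give you the shift in IC50. Empty nanobubbles would be a tidy confirmation, and I would expect them to read near 100%. The result reflects fewer metabolically active cells after 72 hours, so it doesn't separate arrest from death, establish increased uptake as the mechanism, or show tumour selectivity.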